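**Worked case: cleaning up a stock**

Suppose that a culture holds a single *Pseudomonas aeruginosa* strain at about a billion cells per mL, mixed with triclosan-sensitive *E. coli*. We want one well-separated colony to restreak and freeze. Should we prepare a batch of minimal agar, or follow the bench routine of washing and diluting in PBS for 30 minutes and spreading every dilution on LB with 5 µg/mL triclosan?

The routine holds cells in buffer and then challenges them, and earlier conditions often colour a later response. Cultured human cells grown in high glucose, for instance, can hide peroxide's oxidation of the protein p53 even after the sugar is removed.

Here, time in PBS may well prevent many viable *P. aeruginosa* from forming colonies on triclosan. That misleads whenever the number of colonies is the result, especially in comparing strains. This task, however, needs only one colony of one abundant strain. Even a twentyfold loss would leave tens of millions of colony formers per mL.

Follow the bench routine. Pick an isolated colony from whichever dilution offers one (if the plates jump from confluent to empty, streak out the confluent growth to get one), restreak it to confirm purity, and grow it for freezing.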